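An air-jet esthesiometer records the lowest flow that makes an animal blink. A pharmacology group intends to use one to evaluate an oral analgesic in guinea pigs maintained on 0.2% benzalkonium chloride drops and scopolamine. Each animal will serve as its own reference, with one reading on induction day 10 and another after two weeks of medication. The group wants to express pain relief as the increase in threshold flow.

Simple subtraction could make a useful drug appear to worsen pain. To see why, write the threshold as

T(t) = N + I(t) − S(t) + D(t),

where N is the normal threshold, I is injury-related numbness, S is sensitization and D is the drug effect. With an unmedicated baseline,

ΔT = D + ΔI − ΔS.

Around day 10, I is large. By day 21, despite continued exposure, acute injury has mostly subsided and S dominates. Both changes lower the threshold and can overwhelm D.

First, make ΔI small by moving the baseline to about day 21. Confirm that edema and ulcers have largely cleared, dryness remains, and thresholds lie below those of saline controls. Arrange veterinary oversight and humane endpoints for the wait.

Second, account for ΔS, since sensitization tends to keep growing. Randomize to drug or vehicle for days 22–35, maintaining both inducing agents. Then

D ≈ mean ΔT(drug) − mean ΔT(vehicle).

This represents analgesia only if the corneas have not deteriorated, because renewed injury also raises T. The timing comes from one laboratory's filament measurements, so verify it with serial air-jet readings.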